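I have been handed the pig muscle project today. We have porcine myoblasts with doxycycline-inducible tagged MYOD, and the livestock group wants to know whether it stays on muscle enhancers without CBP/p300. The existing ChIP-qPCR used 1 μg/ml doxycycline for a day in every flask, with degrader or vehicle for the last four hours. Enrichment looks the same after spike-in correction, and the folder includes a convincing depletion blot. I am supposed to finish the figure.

I cannot find a blot for MYOD itself, and I need one before I can interpret those bars. Giving every flask the same doxycycline does not guarantee the same protein. Losing CBP/p300 even briefly can push an inducible transgene up. If the treated nuclei held half again as much MYOD, each molecule could bind a third less well and I would see about the same enrichment. The spike-in knows nothing about how much MYOD the cells made.

I should not assume that this happened. The support for such a rise is slim, and I do not know how pig myoblasts behave. So I will first repeat the exact schedule and measure tagged MYOD in nuclear extracts, loading dilutions to stay in the linear range.

If the levels agree, the doses can stay. If the treated level is higher, I will try 0.2, 0.4, 0.6, 0.8 and 1 μg/ml with degrader and pick whichever matches vehicle, preferably close to normal MYOD levels in muscle cells. Borrowing a dose from another line would be guesswork. Dividing the old enrichment by band intensity is tempting, but binding may be cooperative or near saturation.

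Then I will redo the ChIP at the chosen doses, keeping part of each harvest to confirm both the match and the depletion. My primers should cover enhancers that carried plenty of p300 before induction and MYOD sites that carried little, analysed separately. Afterwards I will try A-485 as a second test, with its own abundance check.

If enrichment falls at the p300-rich sites, that supports dependence. If it holds, I can say that MYOD largely stays bound without CBP/p300 for four hours. For now, my legend can say only that signal was unchanged at equal doxycycline doses.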